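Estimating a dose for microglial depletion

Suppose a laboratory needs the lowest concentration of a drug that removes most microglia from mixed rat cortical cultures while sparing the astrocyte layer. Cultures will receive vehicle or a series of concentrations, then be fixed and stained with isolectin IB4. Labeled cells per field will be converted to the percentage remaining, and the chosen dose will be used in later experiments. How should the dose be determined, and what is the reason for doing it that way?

The depletion curve should be built from Iba1 or CD11b counts. Both antibodies label round and ramified microglia, whereas IB4 brightly labels only the round form in these cultures. A well with few lectin-bright cells may therefore retain many ramified survivors. Conversely, a drug that rounds the survivors makes them easier to count and can appear less effective than it is.

Stain all sister cultures together, and image at least ten random fields per culture with fixed settings. Count antibody-positive cells regardless of shape. At each concentration, the percentage remaining is 100 times the treated mean divided by the vehicle mean. IB4 can supply a separate count of round cells.

The difference in staining is established, but its cause is unsettled. Ramified cells may bind less lectin, or the stain may be too insensitive for thin cells, with compact cells simply looking brighter. The size of the undercount is not established either, so there is no standard correction factor. Under either explanation, choose the dose from the antibody curve.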